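A fly geneticist would naturally assume that a gene is essential if both silencing it and cutting it in body cells make flies sick. Yet inherited mutants lacking it can be healthy. Possibly each method does its own unrelated harm, with sickness the common outcome. I take from this that two tests are hardly independent if one misleading appearance satisfies both.

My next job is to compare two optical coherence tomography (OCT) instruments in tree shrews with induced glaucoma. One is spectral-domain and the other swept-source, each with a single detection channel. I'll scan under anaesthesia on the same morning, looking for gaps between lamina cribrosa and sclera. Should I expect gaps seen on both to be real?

My instruments are the two genetic methods, and a dark gap is the sick fly. They also share something more definite than those methods do: each registers only one polarization component. Collagen could dim intact tissue on both, so their consensus might still overstate damage.

In people, scleral birefringence can produce a band resembling laminar disinsertion, even over several slices and en face. In tree shrews I can only suspect it, and stability between devices won't prove a defect. I'll arrange polarization-diversity scans, locate each gap in the polarization-dependent image, and check the corresponding polarization-independent slice. Real gaps should persist there with no shadow to explain them. Meanwhile, my wording will be "suspected defect, birefringence artifact not excluded".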